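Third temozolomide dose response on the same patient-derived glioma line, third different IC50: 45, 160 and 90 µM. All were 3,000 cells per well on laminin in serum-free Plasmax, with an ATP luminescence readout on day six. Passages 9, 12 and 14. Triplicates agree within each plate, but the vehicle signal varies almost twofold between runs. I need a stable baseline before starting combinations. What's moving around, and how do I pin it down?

Growth is the likeliest variable, given your vehicle signal. Temozolomide needs successive rounds of replication to kill, so slower cultures look resistant.

Thaw each run from one bank, use a fixed passage, and seed from 70% confluent cultures with fresh growth factors. Test 500 to 3,000 cells per well and feed every two to three days, since Plasmax depletes quickly. Read an extra plate at dosing, include ATP standards, and calculate GR50, aiming for three doublings.

If GR50 holds while IC50 moves, growth explains it. Otherwise, suspect drug handling: temozolomide decays within hours in medium, so use single-use DMSO aliquots and dose immediately, matching DMSO throughout. Passage drift is less likely without a trend.

Three runs within twofold is good enough. Keep a temozolomide-only curve on every combination plate.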